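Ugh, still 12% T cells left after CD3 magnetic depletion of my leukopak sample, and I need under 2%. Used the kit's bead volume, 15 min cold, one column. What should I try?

Run the depleted fraction over a second, fresh column, ideally one made for depletion, such as an LD if you use Miltenyi. Faster selection columns let weakly labelled T cells through, and leukopaks easily overload a single one.

Try a small aliquot first, with and without relabelling. If the fresh column alone clears the T cells, the problem was capacity or flow. If it takes more beads, they were underlabelled.

Next time, recount and scale both beads and columns to the cell number. T cells can be half the sample or more, so check the labelled-cell limit as well as the total, and stay well below both. Try 1.5 to 2 times the beads for 20 to 30 minutes in the fridge rather than on ice, keeping the recommended cell concentration and mixing halfway. Beforehand, remove platelets with a couple of 200 g spins for 10 minutes. Filter through 30 µm mesh, use cold, degassed buffer with 2 mM EDTA, and let it drip by gravity. If labelling stays weak, pellet and repeat with fresh beads before the column rather than incubating longer, since the beads that bind well may run out first.

Check the residual on live CD45+ singlets with a CD3 clone the beads don't block, or add CD5 with CD19 to exclude B cells, since masked CD3 can flatter the result. If two rounds of depletion still leave over 2%, try a new bead lot, or positively select the cells you actually want.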